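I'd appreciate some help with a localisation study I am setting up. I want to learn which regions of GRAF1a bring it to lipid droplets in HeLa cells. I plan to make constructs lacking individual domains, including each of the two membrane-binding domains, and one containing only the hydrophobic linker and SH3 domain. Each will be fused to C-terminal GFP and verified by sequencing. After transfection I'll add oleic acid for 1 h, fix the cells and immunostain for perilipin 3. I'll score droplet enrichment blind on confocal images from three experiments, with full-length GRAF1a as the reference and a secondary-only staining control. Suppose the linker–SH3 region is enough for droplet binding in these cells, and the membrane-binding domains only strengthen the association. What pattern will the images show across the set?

A GFP fusion bound to a droplet's surface appears in a confocal section as a ring, or as a spot on very small droplets, while unbound protein adds background. Your hour of oleic acid will supply small new droplets outlined by perilipin 3, so binding strength will show as the contrast between those outlines and the nearby cytoplasm.

The images follow the tag, so cleavage could in principle mislead you. However, free GFP spreads through the cytoplasm and nucleus and would not create rings. To mimic weakened binding, a large share of the tag would have to be lost from particular mutants, and nothing here suggests that, with the same C-terminal fusion in your full-length reference.

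You should therefore see a graded pattern. Full-length GRAF1a will give the clearest enrichment at perilipin 3-positive droplets. Constructs lacking either membrane-binding domain, BAR or PH, will still reach droplets, but with fainter rings, more diffuse signal and probably fewer cells scored positive. The linker–SH3 fragment will also mark droplets, more weakly than full length, which is the observation that demonstrates sufficiency. Removing the GAP domain should change little.

If the hydrophobic linker supplies the anchor, as seems likely, the SH3 deletion will still bind, whereas any construct lacking the linker will lose most or all enrichment. The secondary-only control should show no droplet outlines in the perilipin channel.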